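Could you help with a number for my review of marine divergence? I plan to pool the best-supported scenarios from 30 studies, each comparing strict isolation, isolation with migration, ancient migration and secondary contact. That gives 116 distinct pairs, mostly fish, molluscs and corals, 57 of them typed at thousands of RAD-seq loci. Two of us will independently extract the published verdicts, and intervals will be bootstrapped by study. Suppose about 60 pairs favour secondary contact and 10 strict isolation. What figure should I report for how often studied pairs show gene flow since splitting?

Isolation with migration, ancient migration and secondary contact all involve gene flow after the split, so only your 10 strict isolation pairs fall outside the count.

One might worry that RAD-seq samples too little of the genome to separate these scenarios. However, demographic history affects the whole genome, and thousands of largely independent loci usually sample it well. The hardest distinctions, such as secondary contact versus continuous migration, mostly move pairs between categories that you are pooling anyway. I would not adjust for this.

A more serious concern is that unmodelled population size changes or linked selection can favour migration spuriously, a shared bias that bootstrapping cannot remove. Some verdicts may be wrong for this reason, but about 12 would have to flip to lower your figure by ten points, and 48 to bring it down to half. The first is conceivable and the second unlikely, so this affects your wording more than your conclusion.

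Report about 91% (106 of 116), with your study-level bootstrap interval, as the share of studied pairs whose best-supported model includes gene flow since splitting. About 52% favour secondary contact specifically, which is the less secure figure. The 91% includes gene flow that has since ceased, and describes the pairs researchers chose to study.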